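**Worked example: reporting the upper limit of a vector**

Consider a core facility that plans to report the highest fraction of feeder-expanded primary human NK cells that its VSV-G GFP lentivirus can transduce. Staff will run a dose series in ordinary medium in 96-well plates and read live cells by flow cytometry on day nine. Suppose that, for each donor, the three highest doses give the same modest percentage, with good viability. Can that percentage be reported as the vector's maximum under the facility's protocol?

It can. When successive increases in dose produce no further positive cells and the cultures stay healthy, the series has reached its plateau, and the conventional reading applies.

Ordinary medium does hold back NK transduction in some circumstances. With lentivirus bearing the baboon endogenous virus envelope, particularly when vector is limiting, raising viscosity to 3 centipoise with methylcellulose gives a severalfold improvement. With VSV-G, the same change gives some help at low doses, but it leaves the maximum in NK cells where it was. The facility is using VSV-G at saturation and is asking only about that maximum, so thickening the medium would not alter its answer.

The timing of the measurement is also appropriate, because a day-nine reading avoids the early reporter signal that overstates stable transduction. Staff should average the plateau wells for each donor and report those values as the maximum, together with the envelope, the culture conditions and the lowest dose that reached the plateau.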